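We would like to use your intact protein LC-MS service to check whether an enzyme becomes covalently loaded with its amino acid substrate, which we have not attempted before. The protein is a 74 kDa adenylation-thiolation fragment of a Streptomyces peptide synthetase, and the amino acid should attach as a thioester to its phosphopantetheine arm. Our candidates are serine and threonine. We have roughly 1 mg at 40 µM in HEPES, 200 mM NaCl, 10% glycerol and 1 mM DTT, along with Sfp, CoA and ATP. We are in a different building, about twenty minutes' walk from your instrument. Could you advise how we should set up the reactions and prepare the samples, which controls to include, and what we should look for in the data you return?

This should work well, and you have plenty of protein. Serine adds 87 Da and threonine 101 Da, which we should be able to distinguish in separate reactions. Bring the reagents over on ice and run the loading step here if possible, because aminoacyl thioesters hydrolyse at neutral pH.

First exchange about 150 µL into 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM magnesium chloride and 0.5 mM TCEP, since DTT can cleave the thioester. Set some aside untreated. Incubate the rest at about 20 µM with 1 µM Sfp and 100 µM CoA for an hour at 25 °C to install the arm.

For loading, use 25 µL reactions containing 10 µM protein, 2 mM neutralised ATP and 1 mM L-amino acid. Sample at 5 and 30 minutes, quenching with formic acid to 1%. Please prepare:

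- Untreated protein, to show the starting mass and any existing holo form.
- Holo protein with ATP but no amino acid, to reveal loading of contaminants.
- Holo protein with ATP and each amino acid separately.
- Holo protein with each amino acid but no ATP.
- Apo protein with ATP and each amino acid, to test dependence on the arm.

If you prefer to react in your own lab, quench there and carry the samples on ice for same-day analysis. Avoid detergents, and test the quench on a little protein first in case it precipitates. Reversed-phase desalting will remove salts and glycerol. Send us the full sequence, including tags, when you book.

In the deconvoluted spectra, look for +340 Da from apo to holo, then a further +87 or +101 only in complete reactions. Partial loading is normal, and satellites at -131 (methionine loss) or +178 (His-tag gluconoylation) are common. If the shifts are unclear, ask for phosphopantetheine ejection, which gives m/z 261.13 unloaded, 348.16 with serine and 362.17 with threonine. Should both load, an equimolar competition will indicate the preference.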